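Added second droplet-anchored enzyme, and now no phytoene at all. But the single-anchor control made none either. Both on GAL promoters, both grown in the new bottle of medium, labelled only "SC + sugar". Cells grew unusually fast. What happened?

The sugar in that bottle is almost certainly glucose. It represses GAL promoters and supports faster growth than galactose, which explains both the quick cultures and the missing phytoene. Since the single-anchor control failed too, this run tells you nothing about the second enzyme, so don't rebuild anything.

Dip a glucose test strip in the unused medium, with known glucose and galactose media alongside, or ask whoever made it. Even a glucose and galactose mixture would hold expression off until the glucose ran out.

For the repeat, make fresh selective SC yourself. Grow both strains overnight in 2% raffinose, dilute to an OD600 of about 0.2, add galactose to 2% at around 0.5, and harvest after 48 to 72 hours at 30 °C. Without raffinose, preculture in glucose and wash twice before moving into galactose, allowing for a longer lag. Filter-sterilize the galactose, and run one control flask in the suspect medium to settle the matter.

If the control is still blank in known galactose, check induction by blot or fluorescence, restreak from the freezer on selection, and run a previously positive extract. Phytoene is colourless, so look near 286 nm. Only if the control recovers and the double-anchor strain stays blank should you suspect the new fusion, and then I'd compare it with an untagged version.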